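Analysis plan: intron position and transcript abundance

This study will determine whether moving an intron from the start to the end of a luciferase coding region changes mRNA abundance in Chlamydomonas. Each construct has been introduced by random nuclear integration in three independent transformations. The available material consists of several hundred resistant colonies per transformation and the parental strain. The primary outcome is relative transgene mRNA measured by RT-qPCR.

Resistant colonies are frequently mostly non-expressers, so bulk RNA can sit near background and conceal construct differences. We will therefore assay luciferase in 160 random colonies per transformation. If expression is uncommon, each transformation's five most active clones will be pooled for extraction. Fold changes will be reported as applying to top expressers, with the expressing fraction as a separate outcome. Because supporting evidence is narrow and findings differ between laboratories, we will verify that transcript signals exceed negative controls and follow activity in the same cultures.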